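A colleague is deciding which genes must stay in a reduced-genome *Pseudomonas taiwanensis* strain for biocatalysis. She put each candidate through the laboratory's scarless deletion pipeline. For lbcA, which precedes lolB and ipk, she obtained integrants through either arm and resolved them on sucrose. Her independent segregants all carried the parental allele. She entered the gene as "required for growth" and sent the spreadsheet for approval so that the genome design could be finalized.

This entry should read "unresolved" until she has tried a marked replacement transcribed in the operon's direction.

The two following genes are essential. A scarless deletion can preserve the reading frame and still remove a promoter they need or make their message unstable. Keeping a few dozen terminal codons may prevent neither problem. Her plates would then look the same whether or not the cell needs LbcA.

Further screening cannot separate those explanations. Balanced arms and a harmless deletion should give roughly half mutants. Finding none among n independent segregants places the 95% upper limit near 3/n, which shows that the allele is rarely recovered without showing why.

I recommend the following work.

1. Check the gene order against *P. aeruginosa*, where the precedent favors a forward-facing gentamicin cassette over an in-frame deletion. That should outweigh the pipeline's default.
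2. Reuse the arms to flank aacC1 and its own promoter, directed toward lolB, with no terminator after it.
3. Leave lolB's ribosome-binding site and start codon intact, including any bases shared with lbcA.
4. Resolve integrants on sucrose plus gentamicin so that wild-type revertants die.
5. Confirm both junctions, loss of the backbone and absence of any intact lbcA. Resistance alone also fits a single crossover.
6. Retain the cassette, even though the project prefers unmarked strains. Removing it could take away a promoter the cell now needs.
7. Compare lolB and ipk RNA with the parent, and test whether lbcA alone in trans corrects any growth defect.

If no replacement appears, she should supply lolB and ipk from another site and repeat the deletion. Success by either route would mean that the design can omit LbcA, provided that it maintains downstream expression.

The precedent is qualitative and comes from one strain, with the promoter's role unmeasured. Her own checks must establish what holds in this species.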